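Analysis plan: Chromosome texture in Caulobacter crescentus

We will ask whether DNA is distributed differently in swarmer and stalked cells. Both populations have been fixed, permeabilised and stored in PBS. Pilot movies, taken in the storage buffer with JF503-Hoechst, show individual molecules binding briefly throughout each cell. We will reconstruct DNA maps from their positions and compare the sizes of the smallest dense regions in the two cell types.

Sizes taken straight from the PBS movies could overstate how broad the smallest regions are, because dim spots add localisation blur. This probe needs no switching buffer, but it can be considerably brighter in Tris with cysteamine (MEA), without appreciably shorter binding events. Uncertainty may drop by roughly a third. That expectation rests on fixed E. coli, so we will verify it in Caulobacter first.

We will freshly prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting the finished mixture to pH 8.0. Probe will be titrated from 400 towards 800 pM while spots stay isolated. The same cells will be recorded in this mixture and in PBS, with matched illumination, 20–30 ms exposures and at least three intervening washes.

We will adopt the mixture for both cell types if unmerged localisations show more photons per frame and better nearest-neighbour (NeNA) precision, with comparable event durations and a stable localisation rate. Only then will we merge consecutive localisations and measure sizes. We will not attribute any improvement to MEA alone.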